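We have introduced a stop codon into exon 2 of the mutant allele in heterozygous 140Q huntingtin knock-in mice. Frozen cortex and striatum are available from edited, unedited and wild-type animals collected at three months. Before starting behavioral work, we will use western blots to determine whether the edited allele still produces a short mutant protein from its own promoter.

**Detection.** After confirming that the allele retains its epitope, we will probe with mEM48, titrating from 1:50. This antibody detects soluble and aggregated fragment, whereas the polyglutamine antibody 1C2 can miss it at endogenous levels despite the long repeat. Whole lysates, sonicated in RIPA with protease inhibitors, will be separated on 4-20% Tris-glycine gels. We will transfer to nitrocellulose because PVDF can lose the fragment, and retain the stacking region for aggregates.

**Band assignment.** Each gel will include repeat-matched exon 1 transgenic lysate to define the position. We expect about 50 kDa, although Tris-acetate could place the same species near 100 kDa. A qualifying band must comigrate with this control and be absent from wild type, since mouse IgG heavy chain also runs at 50 kDa. Edited animals should lack the full-length mutant protein seen in unedited animals. Sequencing will establish the truncation site, because much longer coding regions can yield the same band.

**Validation.** Results vary between laboratories, so we will first compare both antibodies and membranes on our own lysates.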